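Dear student,

Why would a shortened protein tail seem unable to bind 14-3-3 in cells, yet bind tolerably as a synthetic phosphopeptide? The deletion both weakens the interaction and hinders the phosphorylation that it requires. Cells report the combined damage. Any edit to a part with two duties can mislead like this, which brings me to your proposal.

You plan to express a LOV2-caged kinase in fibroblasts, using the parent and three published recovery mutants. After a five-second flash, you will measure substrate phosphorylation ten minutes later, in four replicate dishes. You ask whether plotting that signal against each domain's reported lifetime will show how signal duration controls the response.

Your plot assigns every difference to the property you meant to edit, although the same residues may serve another. Lifetime is your equivalent of affinity, and kinase restraint may be the hidden second variable. A slow mutant that also leaked would exaggerate the importance of duration.

Recovery mutations often raise dark activity in yeast LOV2–Cre, whichever way they shift the rate. Findings elsewhere are mixed, so please check your kinase. Give every construct matched unlit dishes, and exclude those with raised baselines or no light response. For the rest, follow kinase activity after the flash, remembering that substrate dephosphorylation adds its own delay. Shutoff in a fusion can shift far less than in the isolated domain, so put your measured durations on the horizontal axis.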